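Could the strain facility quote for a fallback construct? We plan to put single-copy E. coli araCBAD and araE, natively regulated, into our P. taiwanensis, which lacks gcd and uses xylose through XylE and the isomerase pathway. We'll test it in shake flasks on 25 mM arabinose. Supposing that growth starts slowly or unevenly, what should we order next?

Your design already adds capacity that may be unnecessary, and oversupplying one step can lower overall output. Protein pulldowns show this pattern: extra bait can recover less partner, possibly because escaped bait traps it in solution. Your surplus may be transport, in which case a stronger promoter would waste an order.

We'd suggest araCBAD alone. In this background, even one native copy of araE can delay arabinose growth, probably through overexpression, and cells can grow well without it. Experience differs among labs, so check. Isolate colonies from independent late cultures, retest them, and send us the fast ones for cassette sequencing. Recurrent araE stops or frameshifts would implicate it. We'll then rebuild without araE in your unevolved parent, which should match those isolates in both lag and rate.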